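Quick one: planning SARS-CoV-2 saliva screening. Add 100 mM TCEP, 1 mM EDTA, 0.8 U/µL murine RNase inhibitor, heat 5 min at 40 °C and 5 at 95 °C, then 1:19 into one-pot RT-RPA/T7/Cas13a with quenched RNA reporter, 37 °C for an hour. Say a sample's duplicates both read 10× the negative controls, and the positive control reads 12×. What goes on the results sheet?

The reporter fluoresces whenever it is cut, so the first question is whether salivary RNases could have done the cutting in place of Cas13a. Saliva is rich in them, RNase A-type enzymes can refold after heating alone, and the murine inhibitor will itself be denatured at 95 °C. However, refolding depends on their disulfide bonds, which 100 mM TCEP with heat reduces very effectively. The inhibitor provides cover during the warm step, and whatever survives is then diluted twentyfold. To mimic this result, residual enzyme would have to cleave nearly as much reporter as fully activated Cas13a does. That is unlikely after this treatment. Degradation of viral RNA would lower the signal, so it bears on weak or negative samples and cannot explain this one.

The treatment reagents also carry over, giving about 5 mM TCEP and 0.05 mM EDTA. That EDTA is negligible beside the millimolar magnesium in the reaction, and the enzymes normally work with millimolar reducing agent. TCEP hydrochloride is acidic if not neutralised, but that would tend to suppress the reaction and dim a fluorescein label. TCEP can also attack some dyes and quenchers, but a tenfold rise would require extensive quencher destruction within an hour at 37 °C. That is improbable at this dilution, and it would lift every treated sample alike, including the negative salivas in the run.

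Both duplicates sit far above the negatives and close to the positive control, as expected when amplified target drives reporter cleavage towards its plateau. The sheet should read “SARS-CoV-2 RNA detected (screen positive)”, with both replicates at 10× negative, the positive control at 12×, and the run marked valid. The ratio should not be converted into a viral load, and the result follows the programme's usual reporting and confirmation route.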